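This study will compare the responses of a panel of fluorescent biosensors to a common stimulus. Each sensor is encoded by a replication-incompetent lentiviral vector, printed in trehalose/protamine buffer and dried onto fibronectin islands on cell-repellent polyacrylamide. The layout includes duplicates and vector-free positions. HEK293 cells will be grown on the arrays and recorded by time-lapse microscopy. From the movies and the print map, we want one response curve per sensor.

The primary analysis will use dishes that were rinsed neither before seeding nor after attachment. Although washing seems likely to remove stray vector, undisturbed vector stays largely where it was printed. A rinse may carry it, or cells bearing it, to neighbouring islands and mix their signals.

Dishes will be held on ice and seeded on the printing day at about 40% confluence in complete medium. After 30 motionless minutes at room temperature, they will enter the incubator in that same medium. Imaging will follow two to three days later.

For each dish, contamination will be calculated as fluorescent cells divided by total cells on vector-free islands. High values will prompt a review of liquid handling and overgrowth. Because occasional cells relocate, pixels whose time courses disagree with their island's will be down-weighted before averaging.

The evidence against rinsing is qualitative, and its mechanism is untested. A wash will therefore be adopted if, and only if, it outperforms unrinsed dishes from the same print run.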